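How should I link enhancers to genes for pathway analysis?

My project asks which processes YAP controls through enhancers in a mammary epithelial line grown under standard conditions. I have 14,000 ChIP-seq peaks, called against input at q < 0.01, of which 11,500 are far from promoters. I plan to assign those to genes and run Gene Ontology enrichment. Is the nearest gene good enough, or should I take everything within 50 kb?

Nearest gene is a reasonable start, but fix the peak list first. YAP occupies open chromatin, and despite your q-value, a quarter or more of your calls could lie elsewhere. Those calls are predominantly distal and seldom validate, so either assignment rule would feed false targets into your pathways.

Download DNase-sensitive regions for your line or for primary mammary epithelial cells. Trim peaks to their most enriched 250 bp, then run `bedtools intersect -u -a windows.bed -b dnase.bed`. Assign genes only from the surviving distal peaks, and save the rejects for ChIP-qPCR spot checks.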